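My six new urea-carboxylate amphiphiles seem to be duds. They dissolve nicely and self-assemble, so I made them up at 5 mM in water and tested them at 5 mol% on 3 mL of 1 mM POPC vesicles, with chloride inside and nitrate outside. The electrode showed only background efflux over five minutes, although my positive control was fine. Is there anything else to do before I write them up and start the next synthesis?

Writing "inactive" now could blame the molecules for a failure of delivery. With this class, a plain-water stock can give background efflux even when a DMSO stock gives transport. Your dose is also low.

First, dissolve fresh solid at 5 mM in neat DMSO. Inject 60 µL, undiluted, into your stirring suspension for 10 mol%. Then try 120 and 180 µL for 20 and 30 mol%, provided that equal volumes of DMSO alone leave the vesicles reasonably tight. Expect that even active compounds may need over 15 mol% to release half the chloride. Where you see a response, fit blank-corrected efflux at 270 seconds against dose with the Hill equation.

Next, take two representative salts and run them from DMSO, water and 95:5 water/ethanol at one dose, on one vesicle preparation. Findings differ among labs, so yours may behave differently. Indeed, some of these salts work equally well from water/ethanol and DMSO in pH-gradient measurements, a contrast that remains unexplained.

In the write-up, attach the stock solvent and concentration to every value, including negatives.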